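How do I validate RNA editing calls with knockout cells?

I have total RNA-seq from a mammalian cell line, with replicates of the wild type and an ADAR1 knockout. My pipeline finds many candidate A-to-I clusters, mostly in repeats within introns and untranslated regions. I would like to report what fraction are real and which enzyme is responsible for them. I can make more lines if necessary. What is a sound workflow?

The usual approach treats whatever persists without ADAR1 as an artifact, and its flaw is that ADAR2 edits repeats too. ADAR2 can keep nearly half of the cluster signal going, spread over most edited transcripts and concentrated in introns. Filtering on the single knockout therefore throws away real calls and understates precision.

1. Add an ADAR1/ADAR2 double knockout and sequence it alongside the other genotypes. This matters most, because it provides the editing-free background.
2. Discover clusters in pooled wild-type replicates. Merge regions of one mismatch type within 100 nucleotides, and initially require five sites. Include T-to-C with A-to-G if you ignore strand. Real isolated sites will be lost and need their own evaluation.
3. Put C-to-T and G-to-A through identical processing. Tune thresholds until these noise controls make up only a few percent of retained clusters.
4. Measure E = G/(A+G) over reference adenosines in the same regions for every genotype. Mark thinly covered regions as unevaluable.
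5. Accept clusters with 1 − E(double)/E(wild type) of 0.85 or more, regardless of the single knockout. Essentially unchanged clusters are false, and intermediate ones stay ambiguous.
6. Calculate ADAR1 dependence as [E(wild type) − E(single)]/[E(wild type) − E(double)], keeping introns and untranslated regions apart. The remainder is what ADAR2 manages alone, which need not equal its normal contribution.
7. Run discovery independently in each knockout, since accepted clusters lack double knockout signal by definition. The excess of editing-type clusters over controls should vanish in the double knockout.

Evidence on the size of the residual is limited, and labs report mixed results. Mature mRNA or cells with little ADAR2 may retain far less. The single knockout's excess in step 7 tells you what holds in your system.

If you cannot obtain the double knockout, call reproducibly reduced clusters ADAR1-dependent. Leave persistent ones unresolved unless genomic variants or misalignment account for them, and bound precision by counting unresolved calls first as false and then as true.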